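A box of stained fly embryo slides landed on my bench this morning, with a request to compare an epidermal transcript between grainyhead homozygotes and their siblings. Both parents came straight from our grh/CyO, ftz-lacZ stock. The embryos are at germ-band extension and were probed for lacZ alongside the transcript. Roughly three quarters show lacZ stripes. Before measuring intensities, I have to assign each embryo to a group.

Can I trust missing stripes? They become unreliable when embryos lack maternal Grh, as in germline clones, where a ftz-lacZ balancer may go undetected. These mothers were ordinary heterozygotes, so they supplied Grh to their eggs. The striped fraction also matches the three quarters expected when both parents carry the balancer.

I will therefore score in the usual way, calling properly staged, unstriped embryos grh homozygotes and comparing them with striped siblings of the same age. My report will describe the result as the effect of zygotic loss.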